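The resistant starch assay is meant to tell us how much starch escapes digestion. You treat flour with amylase and measure what remains. But change enzyme lots, at identical labelled activity, and a wholemeal's reading can double while the kit controls scarcely shift. The reason is uncertain.

Physiologists meet something similar. Arteries from rats euthanised with one pentobarbital brand can lose their calcium response to flow, while another brand leaves it intact, possibly because the additives differ. Both pass the viability test. In each field, the product matters and the routine control misses it. Now try this.

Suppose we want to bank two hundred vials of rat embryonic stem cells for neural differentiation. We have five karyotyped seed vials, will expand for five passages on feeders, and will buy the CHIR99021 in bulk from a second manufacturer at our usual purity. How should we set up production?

Notice that we are trusting a substitute on its specification, which cannot cover everything a cell responds to. The inhibitor is our amylase, and healthy colonies are our viability test. We could approve a damaged bank, then blame the line for odd differentiation.

You couldn't guess the kind of damage from those examples. It is chromosomal. On evidence that is still thin, a different maker's CHIR99021 can at least double aneuploidy in these cells by about the third passage, with no evident change in growth or death. So thaw just one vial. Grow half with each maker's compound for three passages or more, then karyotype about 55 metaphases apiece, blind. Commit the remaining seed to the bulk product only when the confidence interval excludes an unacceptable loss of euploidy.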